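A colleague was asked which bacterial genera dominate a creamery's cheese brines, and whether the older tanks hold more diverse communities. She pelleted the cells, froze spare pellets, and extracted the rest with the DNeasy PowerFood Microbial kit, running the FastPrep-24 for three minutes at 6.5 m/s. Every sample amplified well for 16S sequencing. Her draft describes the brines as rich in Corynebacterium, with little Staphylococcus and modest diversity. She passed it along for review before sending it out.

The profile may partly reflect the extraction. In raw milk, beating alone favours Corynebacterium, whereas digesting first raises Staphylococcus, Streptococcus and Shannon diversity, probably by weakening walls that withstand beads. Both routes amplify well, so her yields cannot settle this. Evidence across laboratories is mixed, and brine is a different material, so she should test it directly.

I recommend extracting replicate spare pellets with and without enzymes. For digestion, she should take each up in 450 µL Solution MBL containing 100 U mutanolysin and lysozyme. A final 25 µg/mL is a reasonable reading of the unclear published lysozyme dose, and she should document it and hold it constant. Incubation takes 30 minutes at 37 °C. Next comes 10 µL of 12.5 mg/mL proteinase K for 30 minutes at 55 °C, with both incubations at 350 rpm.

She should then heat for 10 minutes at 70 °C, beat in a PowerBead tube and complete the column cleanup. To elute, she should leave 35 µL PCR-grade water on the membrane for one minute at room temperature and centrifuge for one minute at 13,000 × g.

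Her beating intensity needs justifying beforehand, since more force does not guarantee accuracy. She should put a known mixture of intact staphylococci, streptococci, Gram-negatives and Corynebacterium through the full procedure. Some portions get 10 seconds at 4 m/s, and others get six 30-second bursts at 6.5 m/s with a minute on ice midway. The setting nearest the true mixture is the one to keep.

First-stage PCR should stop at the fewest cycles that reliably amplify her sparsest brine, because overcycling reduces diversity.

Finally, she should compare genus shares, generalized UniFrac distances and exp(−Σ p ln p), the effective Shannon diversity for taxon proportions p. Her original extraction stands if omitting enzymes changes these no more than replication does. Otherwise she should re-extract with digestion, remembering that greater evenness alone does not prove accuracy.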